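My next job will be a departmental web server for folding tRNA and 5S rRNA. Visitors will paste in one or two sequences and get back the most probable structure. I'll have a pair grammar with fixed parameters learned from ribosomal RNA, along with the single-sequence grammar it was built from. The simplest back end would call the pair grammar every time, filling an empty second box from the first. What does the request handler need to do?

Filling the empty box is the part I have to drop. It seems as though two copies should reduce to the one-sequence answer, but for these RNAs the pair grammar would return about 20% more base pairs and no more correct ones overall. Visitors would lose roughly 10 points of positive predictive value (correct pairs divided by predicted pairs). A release test based on sensitivity (correct pairs divided by reference pairs) would still pass, so my tests should report both.

That means I need both engines. I also need to compare the two inputs after normalizing case and whitespace, since someone may paste the same RNA twice.

The form should steer people toward a useful second sequence. I'll display the percent identity and recommend a homolog at 55–80%, where each measure gains about 20 points over folding alone. Above 90% or below 25%, I'll show a note saying to expect little if any extra sensitivity.

So the handler will send two distinct homologs to the pair grammar, and it will send a lone sequence or two identical ones to the single-sequence grammar.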